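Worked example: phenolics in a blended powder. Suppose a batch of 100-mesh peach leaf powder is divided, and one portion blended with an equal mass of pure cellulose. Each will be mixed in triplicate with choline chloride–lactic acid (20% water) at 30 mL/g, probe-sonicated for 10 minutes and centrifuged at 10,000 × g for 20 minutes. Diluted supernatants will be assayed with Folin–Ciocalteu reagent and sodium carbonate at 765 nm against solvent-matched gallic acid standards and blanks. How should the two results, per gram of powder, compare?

The Folin–Ciocalteu reagent responds to phenolics and other reducing substances extracted from the leaf. Pure cellulose is insoluble under these conditions and contributes essentially no colour, while the matched standards and blanks account for the solvent. Each gram of blend contains half a gram of leaf, so it supplies half as much reactive material.

One might wonder whether ten minutes is long enough for extraction into this fairly viscous solvent. Powder passing 100 mesh has particles no more than about 150 µm across, so diffusion paths are short. The added water lowers the viscosity, and probe sonication stirs, warms and disrupts the tissue, so much of the accessible material should be released within minutes. More importantly, both portions contain the same leaf particles and receive the same treatment for the same time. If extraction stopped at, say, 80% of completion, it would do so in both, and the ratio would be unchanged.

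The blend does have twice as much solvent per gram of leaf, but 30 mL/g is already a generous excess, so any gain in recovery should be small. Cellulose should also retain little phenolic material in this strongly hydrogen-bonding solvent.

The blend should therefore give about half the result of the unblended powder, in milligrams of gallic acid equivalents per gram of powder. Expressed per gram of leaf, the two should agree closely.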